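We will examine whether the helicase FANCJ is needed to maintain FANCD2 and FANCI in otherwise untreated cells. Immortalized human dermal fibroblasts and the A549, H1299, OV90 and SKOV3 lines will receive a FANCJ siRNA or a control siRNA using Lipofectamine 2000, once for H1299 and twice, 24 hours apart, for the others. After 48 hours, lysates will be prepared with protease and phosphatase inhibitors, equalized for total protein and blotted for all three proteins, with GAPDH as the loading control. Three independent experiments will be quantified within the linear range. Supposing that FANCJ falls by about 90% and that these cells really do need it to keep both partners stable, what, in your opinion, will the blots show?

The 48-hour interval deserves attention, because FANCJ must decline before its partners can be lost. However, the supposed 90% depletion is reached by harvest, and destabilized proteins usually turn over within hours to a day, so the window should be adequate. H1299's single transfection is of little consequence when it achieves comparable knockdown.

I expect clearly weaker FANCD2 and FANCI bands alongside the faint FANCJ band in all five lines, relative to control siRNA, with GAPDH unchanged. The extent will probably vary between lines and need not reach 90%. Because the cells are untreated, the loss should appear mainly in the predominant, non-ubiquitinated forms and recur across the three experiments.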